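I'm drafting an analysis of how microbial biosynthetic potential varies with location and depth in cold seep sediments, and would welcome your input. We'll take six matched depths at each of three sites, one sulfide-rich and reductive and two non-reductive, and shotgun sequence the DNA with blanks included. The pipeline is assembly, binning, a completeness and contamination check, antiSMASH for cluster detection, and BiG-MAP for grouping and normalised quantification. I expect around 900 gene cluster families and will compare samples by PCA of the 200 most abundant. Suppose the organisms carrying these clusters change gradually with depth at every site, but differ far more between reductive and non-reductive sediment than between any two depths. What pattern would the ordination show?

Let's start with what PCA sees: eighteen samples, each described by 200 abundances. Gene cluster families travel with the genomes that carry them, so a large change in organisms moves many families together, and that coordinated variation is what the first axis picks up.

Could keeping only 200 of about 900 families manufacture the split? We would need the abundant families to tell a substantially different story from the community as a whole. Rare families may have their own distributions, but they add little variance unless we scale them up, and our premise is a broad turnover of the carriers. If we rank across all samples, the cutoff could favour families shared by the two non-reductive sites, but their scarcity at the reductive site would still separate it. We might lose fine detail, but hardly the main contrast.

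Now let's follow the sediment through the bench steps. Iron sulfides exposed to air can generate DNA-damaging radicals, minerals can adsorb DNA during lysis, and co-extracted humics can inhibit library enzymes. Blanks contain no sediment, so they would miss these effects. However, these mainly reduce yield, which normalisation largely absorbs, and low yield would matter chiefly by exposing the kit and tube contaminants that blanks do reveal. To erase our contrast, losses would have to be severe and strongly selective among organisms, which is unlikely if the libraries are of comparable quality.

So we should see two main groups along PC1, with the six reductive samples on one side and the twelve non-reductive samples overlapping or lying close together on the other. Within each group, samples should form a shorter, ordered trail from shallow to deep, probably along PC2 and perhaps curved. The trails need not be parallel, since different organisms turn over in each habitat. With one reductive site, we should describe the split as consistent with a redox effect, since other features of that site travel with it.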